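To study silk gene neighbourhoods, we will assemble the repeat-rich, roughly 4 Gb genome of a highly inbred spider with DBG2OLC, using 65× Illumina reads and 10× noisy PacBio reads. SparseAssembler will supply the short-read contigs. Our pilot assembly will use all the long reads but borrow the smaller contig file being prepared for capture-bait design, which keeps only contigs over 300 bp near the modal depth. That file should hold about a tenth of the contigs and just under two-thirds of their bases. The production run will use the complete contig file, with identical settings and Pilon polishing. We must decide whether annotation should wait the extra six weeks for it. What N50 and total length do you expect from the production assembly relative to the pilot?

The discarded nine tenths of your contigs hold just over a third of the bases, so on average they are roughly a fifteenth as long as the retained ones. In a highly inbred spider, few should be alternative haplotypes. Most will probably be repeat fragments, error debris and short unique pieces caught between repeats.

It is tempting to expect the pilot to be a third too short, but DBG2OLC uses contigs mainly as landmarks. It rewrites each long read as a list of the contigs it matches, overlaps those lists, and builds the backbone from the reads. Sequence missing from the contig file still gets in wherever reads span it.

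That means the bait filter also acts as a repeat mask. Contigs near modal depth tend to mark one place in the genome. Restoring collapsed repeats gives unrelated reads shared landmarks, while tiny contigs are matched unreliably in noisy reads. With identical settings, I expect more false or conflicting overlaps, and 10× coverage leaves little evidence for resolving them. These tend to become breaks or misjoins.

The filter does lose some good anchors, including regions with unusual depth, but nearly two thirds of the bases should still give most long reads several landmarks. Long repeat arrays, including silk gene interiors, will be difficult in either run. Pilon will improve base accuracy, which matters for gene models, but it will barely change contiguity or length.

I expect the production N50 to be lower, at roughly 70% of the pilot value, with total length about the same, probably within 15%. I would start annotation on the pilot after consensus and Pilon polishing, checking that long reads support the joins around each silk locus before interpreting its neighbours. I am fairly confident that waiting six weeks will bring no substantial gain, moderately confident that N50 will actually fall, and much less sure of the size of that fall.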